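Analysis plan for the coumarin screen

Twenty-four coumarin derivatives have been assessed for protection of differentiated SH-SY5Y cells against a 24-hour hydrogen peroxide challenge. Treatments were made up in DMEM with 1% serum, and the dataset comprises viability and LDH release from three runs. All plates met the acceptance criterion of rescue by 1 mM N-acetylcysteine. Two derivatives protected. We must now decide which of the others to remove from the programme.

No derivative will be removed on DMEM results alone. That medium can obscure protection while still passing our criterion, because N-acetylcysteine does not share the sensitivity. Negatives will be repeated, without pretreatment, in cells switched one day earlier to serum-free, phenol red-free Neurobasal-A plus 0.4% antioxidant-free B27. DMEM will run alongside, with peroxide adjusted for comparable injury, and a compound-by-medium interaction test will assess differences. As the evidence involves one laboratory and one compound, carnosic acid, we will verify the effect with that reference at 5 µM.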